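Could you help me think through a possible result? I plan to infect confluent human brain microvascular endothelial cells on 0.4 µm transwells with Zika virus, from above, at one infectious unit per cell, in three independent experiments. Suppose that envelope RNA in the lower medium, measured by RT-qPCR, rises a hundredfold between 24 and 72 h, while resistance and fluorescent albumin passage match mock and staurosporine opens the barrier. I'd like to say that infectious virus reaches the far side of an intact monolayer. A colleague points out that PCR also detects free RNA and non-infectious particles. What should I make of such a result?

Your colleague is right about what PCR detects, so I want to see whether non-infectious material could plausibly explain the whole rise. An insert holds roughly 100,000 cells and so receives about that many infectious units. Leftover inoculum seeping through at a steady rate would give about a threefold increase between 24 and 72 h. A hundredfold rise fits replication much better, and these cells support productive Zika infection.

Could the new RNA all be free or in defective particles? Flavivirus preparations commonly contain roughly hundreds to thousands of genomes per infectious unit, so most copies will indeed be non-infectious. But naked RNA is short-lived in culture medium, especially with serum, and the preserved barrier argues against massive cell lysis. If the lower chamber ends up with, say, a million to a hundred million copies, I would expect roughly a thousand to a hundred thousand infectious units at a ratio of 1,000 to one. Having none would require a very low absolute signal or basolateral release that specifically excludes functional virions. Infectivity decays over hours to a day or so at 37 °C, but continuing production replenishes it, and a 50 nm virion fits easily through a 400 nm pore.

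Could I be missing leaks? Resistance and albumin, which is much smaller than the virus, both match mock, and staurosporine shows that the assays can detect opening. Rare transient gaps remain possible, but there is no sign of general breakdown.

I think your reading is very likely right: infectious virus reaches the lower compartment while the barrier remains measurably intact, probably through basolateral release from infected cells. What you have directly measured is RNA, so I would titrate the saved lower medium by plaque or focus assay before writing “infectious” as a demonstrated finding, and I expect it to be positive.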